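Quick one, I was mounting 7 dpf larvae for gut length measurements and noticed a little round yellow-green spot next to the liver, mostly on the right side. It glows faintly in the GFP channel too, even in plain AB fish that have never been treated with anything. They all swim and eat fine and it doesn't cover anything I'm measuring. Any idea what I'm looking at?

That is almost certainly the gallbladder. In a 7 dpf larva it is a small, round sac tucked against the liver and the front of the intestinal bulb, on the fish's right side. The yellow-green colour is bile, which contains naturally fluorescent compounds, so a faint signal in the GFP channel is normal in untreated AB fish.

Its size and brightness will vary between larvae, largely with how recently they have eaten. It fills between meals and contracts after feeding, particularly after fatty food, so it tends to be most obvious in fish that have been fasted before mounting. How easily you see it also depends on which side faces the objective, and a slight roll can make it seem closer to the midline.

You don't need to do anything about it. If you'd like to confirm it for your own interest, photograph a few unfed larvae with the right side facing the objective, let them recover, give them some egg yolk emulsion and look again about an hour later. The spot should be smaller in most of those that ate.

It would only matter if you later measured green fluorescence in that region, for example with a liver or gut reporter, where it could pass for real expression or inflate the total signal. In that case, image non-transgenic siblings at the same settings and leave the gallbladder out of your region of interest. Gut contents and any remaining yolk can glow too, so the same control covers those.

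For the gut lengths, keep mounting everyone on the same side and at a similar time after feeding, since a full intestinal bulb changes the outline. I wouldn't use the gallbladder as your starting landmark, because its edges move as it fills and empties. The junction of the oesophagus and intestinal bulb is more consistent, with the vent as the end point.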